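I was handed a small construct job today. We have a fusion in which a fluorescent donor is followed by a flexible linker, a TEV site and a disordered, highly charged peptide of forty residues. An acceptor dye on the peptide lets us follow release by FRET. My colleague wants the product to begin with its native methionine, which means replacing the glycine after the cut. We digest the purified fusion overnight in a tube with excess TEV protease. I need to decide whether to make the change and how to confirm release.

The residue being changed is P1′, and the specificity tables say that methionine is tolerated there. When would I distrust them? They can mislead inside mammalian cells, where a site pressed against a folded domain may stay mostly uncut overnight. With the reaction already that slow, methionine can nearly stop it. The remedy there is to keep glycine and add a charged spacer of about ten residues after the site.

My digest, though, uses purified protein and excess enzyme, which is the kind of setting those tables describe. The site also has flexible chain on both sides, so no fold is crowding it. A somewhat slower substrate should still be consumed by morning. Adding a spacer would only leave unwanted residues on a peptide that is supposed to be native. I will make the substitution and digest as usual.

1. I will change the glycine codon to methionine and confirm the clone by sequencing.
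2. I will express, purify and label the fusion as before, then exchange it into our usual digestion buffer.
3. I will split the preparation, add our normal excess of protease to one half and buffer to the other, and incubate both overnight.
4. I will measure FRET efficiency in each, correcting for bleed-through and direct acceptor excitation. Dividing the digested value by the undigested value gives the approximate uncut fraction, which I expect to be near zero.
5. I will run both samples on a gel, as I would for any new fusion, to see that the full-length band has gone. If a little remains, I can extend the incubation or add enzyme.
6. I will separate the peptide from the donor and protease and confirm its mass, which will tell me whether it starts at the intended methionine.

The primers can be ordered this afternoon.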